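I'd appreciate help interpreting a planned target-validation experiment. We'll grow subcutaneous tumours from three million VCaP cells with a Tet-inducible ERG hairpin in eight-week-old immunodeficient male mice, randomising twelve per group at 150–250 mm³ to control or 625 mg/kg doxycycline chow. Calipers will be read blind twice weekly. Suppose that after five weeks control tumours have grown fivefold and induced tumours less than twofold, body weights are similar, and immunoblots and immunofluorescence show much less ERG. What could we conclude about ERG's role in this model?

If I wrongly credited ERG despite convincing knockdown, what could have fooled me? Only the induced group eats doxycycline, which can inhibit mitochondrial translation and slow proliferation without changing body weight. However, fivefold versus less than twofold growth means the exponential growth rate has fallen by more than half. This standard induction diet gives plasma levels of very roughly one or two micrograms per millilitre, while strong growth inhibition generally takes more. I can see doxycycline contributing a little, but it is unlikely to produce that gap.

The ERG blots also cannot see the hairpin silencing another gene. That remains possible with one sequence, but it would have to account for most of a large effect. VCaP carries the TMPRSS2-ERG fusion and expresses ERG highly, so the confirmed loss of that driver is much the likelier cause.

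I would conclude that ERG supports the growth of established VCaP xenografts and that knocking it down substantially slows them. The result would not show regression or dependence in other models. A doxycycline-fed non-targeting hairpin group and a second hairpin or rescue would tighten the attribution, but I would expect the conclusion to hold.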